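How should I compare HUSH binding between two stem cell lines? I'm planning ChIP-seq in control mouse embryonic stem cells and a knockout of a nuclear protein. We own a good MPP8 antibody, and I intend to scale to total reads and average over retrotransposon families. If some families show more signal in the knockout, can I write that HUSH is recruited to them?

You need TASOR ChIP-seq in both lines for that claim. An antibody recovers MPP8 whichever complex carries it, while TASOR is a defining HUSH subunit. When mouse embryonic stem cells lose WDR82, MPP8 scaled to total reads goes up at HUSH-bound IAPEz retrotransposons as TASOR goes down, so departure looks like recruitment.

Tag endogenous TASOR to avoid its troublesome antibodies. Call targets where both proteins bind in controls, analyze LINE-1s apart from LTR elements, and judge occupancy by TASOR. If you can only get MPP8 data, report that signal and leave HUSH undetermined at LTRs and TRIM28-bound sites.

Is the extra pulldown sure to change your answer? No. The mismatch is known for WDR82 loss in one stem cell line, and your knockout may behave differently. You can rely on TASOR being the appropriate readout either way. To check your cells, run locus-specific ChIP-qPCR for both proteins on the same chromatin at a few HUSH-bound LTRs, comparing lines as percent input. Wherever TASOR drops while MPP8 holds or climbs, report HUSH loss.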